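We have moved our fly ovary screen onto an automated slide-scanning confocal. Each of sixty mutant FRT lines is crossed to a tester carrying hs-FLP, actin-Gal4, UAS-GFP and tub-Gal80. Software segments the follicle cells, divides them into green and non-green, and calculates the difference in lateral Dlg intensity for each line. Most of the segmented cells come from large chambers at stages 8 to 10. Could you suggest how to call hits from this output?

A hit list drawn straight from that output could rank strong mutants as weak or miss them entirely. Once chambers reach stage 6, cells that retain Gal80 can express GFP, probably because Gal4 exceeds what Gal80 can block. Your software would average them with the mutants. If half the green cells are non-mutant, expect to lose about half the effect, however many cells you scan.

1. Add a stage label to every chamber and call hits only from those before stage 6. Rescan for young chambers if necessary, because this is the most valuable change.

2. Run otherwise matched flies without FLP through the same temperatures, staining and scanner settings. Support for the leak is limited to one laboratory's unquantified observation, and these slides will show its extent in your material.

3. For each stage, obtain the green fraction L from those slides and G from each line. Calculate m = (G − L)/(1 − L), the approximate mutant fraction, then f = 1 − m/G, the share of green cells wrongly assigned. Use this only to flag diluted results, as it assumes that all mutants glow and both groups leak alike.

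4. Accept a brighter GFP threshold only if it separates leaky cells from independently confirmed mutants.

5. Where late stages matter, retest using loss of ubiquitin-driven nuclear GFP. Part the ovarioles gently with needles and delay pipetting until after fixation, using 1000 µl tips. Injured cells can lose GFP and Dlg together while looking healthy, which software would call a perfect hit.

6. Review those patches by eye. Look for twin spots outside polar and stalk cells, flag leftover GFP or dim neighbouring nurse cells, and remove patches with condensed DNA and diffuse nuclear signals. Scan identically handled ovaries incapable of forming clones, since inspection may miss some damage.

7. Compare penetrance between the two marking systems at the same stage. Consider a biological reason for unaffected cells only if they occur with both.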